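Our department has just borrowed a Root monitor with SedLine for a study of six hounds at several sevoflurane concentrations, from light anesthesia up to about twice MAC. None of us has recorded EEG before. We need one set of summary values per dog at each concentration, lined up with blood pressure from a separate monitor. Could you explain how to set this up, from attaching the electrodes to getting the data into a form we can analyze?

Use needle electrodes, record continuously, and summarize five stable minutes per concentration. Pilot everything, including export, on one dog.

1. Ask Masimo about adapting the sensor for subdermal needles, since the human strip fits dogs poorly. Otherwise, clip, degrease and tape it on.
2. After induction, place L1 and R1 frontally, L2 and R2 further back on each side, and the reference and ground on the midline. Keep positions identical between dogs and confirm acceptable impedances.
3. Synchronize both monitors' clocks and enable EEG recording. Keep display scale and speed fixed, because they can alter the exported waveform.
4. Hold each end-tidal concentration for 15 minutes before recording, for example at 0.75, 1, 1.5 and 2 MAC (MAC is about 2.3%). Randomize the order, keep CO2 and temperature steady, and agree a hypotension rescue threshold, such as a mean of 60 mmHg.
5. Log each window's start and end, then export raw EEG as EDF files by USB and trends as CSV, confirming which software your Root needs.
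6. Inspect flagged stretches before excluding them. SedLine sometimes labels heavily suppressed EEG as artifact, so filtering on artifact percentage alone could discard your deepest periods. Keep nearly flat stretches with low EMG and acceptable impedance, and report the data lost per concentration.
7. In R or Excel, calculate median patient state index (PSi), spectral edge frequency, EMG and blood pressure, plus mean suppression ratio, giving one row per dog per concentration.

PSi is derived from humans, so check it against the raw trace. Near 2 MAC, expect burst suppression, where suppression ratio is more informative than spectral edge. Artifact may be high or low there, so see what happens in your pilot.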